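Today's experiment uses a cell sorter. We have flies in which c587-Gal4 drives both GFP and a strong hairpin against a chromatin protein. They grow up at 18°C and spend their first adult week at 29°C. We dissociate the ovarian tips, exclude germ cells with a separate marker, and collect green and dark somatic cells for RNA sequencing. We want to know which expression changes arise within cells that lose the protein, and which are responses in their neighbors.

The customary analysis calls the green tube "knockdown" and the dark tube "neighbors," but the sorter measures only GFP. Silencing can reach cells that never look green, probably because a little Gal4 makes enough hairpin. Larval c587 activity may contribute too. So expect your dark tube to contain depleted cap cells, even with that cool upbringing, alongside the depleted escort and early follicle cells in your green tube.

Before you sequence, stain intact ovaries for the protein, using the same temperature schedule. Find cap and escort cells by position, shape and the PZ1444 enhancer trap. For each type, subtract background and divide the knockdown signal by that type's signal in controls. Germ cells, if they express the protein, tell you whether the staining worked. Repeat with another hairpin, and look before the shift as well.

Why measure it yourselves? The cap cell evidence is qualitative, and a stable protein might persist. But if those cells are depleted, a change in the dark tube could reflect their own knockdown, and you cannot yet call it signaling between neighbors.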